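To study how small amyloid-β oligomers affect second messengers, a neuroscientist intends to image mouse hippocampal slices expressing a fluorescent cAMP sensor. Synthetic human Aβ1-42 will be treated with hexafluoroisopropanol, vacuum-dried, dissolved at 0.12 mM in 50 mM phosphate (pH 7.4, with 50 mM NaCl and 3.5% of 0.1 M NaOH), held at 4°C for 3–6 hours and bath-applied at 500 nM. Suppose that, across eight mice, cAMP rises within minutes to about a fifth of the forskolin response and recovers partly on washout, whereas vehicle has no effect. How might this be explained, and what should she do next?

I first want to know what reaches the slice besides peptide. The stock is diluted 240-fold, adding about 0.2 mM each of phosphate and NaCl and the equivalent of 15 µM NaOH. Those are trivial in buffered saline, as the inactive vehicle confirms. Hexafluoroisopropanol can perturb membranes and would be absent from a buffer-only vehicle, but even a generous 0.1% left in the stock would give only roughly 40 µM in the bath, below the high-micromolar to millimolar levels where I would worry. Trifluoroacetate counterions would add only a few micromolar.

Then I wonder whether the peptide is really oligomeric. The solvent treatment removes seeds, the alkali aids dissolution, and the phosphate keeps the pH away from the isoelectric region where Aβ precipitates. At 120 µM, Aβ42 associates readily, while a few hours in the cold limits fibril growth. I therefore expect small oligomers mixed with monomer, and neither a purely monomeric nor a mostly fibrillar preparation is likely. Tubing and gas bubbles can take up peptide, but that would mainly lower the delivered dose.

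My reading is a real, moderate, peptide-induced rise in cAMP, most likely caused by soluble oligomers. They could activate a Gs-coupled receptor, directly or through transmitter release, or raise calcium and stimulate adenylyl cyclases 1 and 8. Partial recovery fits slow clearance of a sticky peptide from tissue. A fifth of the forskolin signal need not mean a fifth of the concentration, because the sensor can saturate.

Next, she should characterize the perfusate by size-exclusion chromatography and compare fresh monomer, scrambled peptide and oligomer-depleted material to identify the active species. She can then use tetrodotoxin to test dependence on network firing, NMDA receptor blockade or reduced calcium to test the calcium route, and β-adrenergic and other Gs-coupled receptor antagonists to test the receptor route.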